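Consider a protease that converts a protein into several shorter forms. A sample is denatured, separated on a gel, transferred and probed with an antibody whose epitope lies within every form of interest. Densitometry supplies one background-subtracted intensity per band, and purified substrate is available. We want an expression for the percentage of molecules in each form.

Within the linear range, a band containing N molecules gives intensity I = rN, where r is that form's signal per molecule. Its share of signal is therefore rN/Σ(rN). Signal shares match molecular shares, N/ΣN, only if all forms have the same r. A shared epitope does not guarantee this, and loading normalization merely rescales the whole lane.

One intensity cannot determine both r and N, so we need a measurement without the antibody. Digest purified substrate, identify the fragments by mass spectrometry, and stain and blot matched loads within linear ranges. Coomassie intensity C roughly follows mass, making relative molar amount n = C/M, with M calculated from sequence. The reference blot intensity W then gives r = W/n. Substitution yields, for the forms tracked:

percentage = 100 × (I/r)/Σ(I/r).

As r approaches zero, even an abundant fragment vanishes and the correction fails. Spike the digest into denatured lysate to verify each factor and detection limit before interpreting absence. Evidence for unequal responses is narrow and qualitative, so r must be measured in each system.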